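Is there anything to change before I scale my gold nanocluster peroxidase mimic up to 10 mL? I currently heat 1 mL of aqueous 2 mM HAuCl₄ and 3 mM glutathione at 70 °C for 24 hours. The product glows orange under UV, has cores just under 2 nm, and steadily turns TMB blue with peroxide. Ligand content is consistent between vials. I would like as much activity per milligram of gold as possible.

Glutathione-gold clusters with similar size and ligand content can differ about thirtyfold in TMB rate, depending on the pH at which they formed. Yours form at roughly pH 2, giving the slow kind, however well they glow. Aim for pH 10.

For 10 mL, take 7.36 mL of water and 1.00 mL of fresh 20 mM HAuCl₄, and add 1.50 mL of 20 mM reduced glutathione in one quick shot. Follow with 140 µL of 1 M NaOH and correct the pH to about 10. Only then start your 24 hours at 70 °C, stirring at 500 rpm. Clean up with three PBS exchanges on a 10 kDa spin filter and a 0.22 µm filtration.

Keep the assay acidic, around pH 3 with 1 M peroxide, or you will lose rate there instead. This effect has had little replication, so run one of your current vials alongside at the same gold concentration and compare initial 652 nm slopes after blank subtraction. If the gap disappoints, check the synthesis pH and vary the NaOH dose.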